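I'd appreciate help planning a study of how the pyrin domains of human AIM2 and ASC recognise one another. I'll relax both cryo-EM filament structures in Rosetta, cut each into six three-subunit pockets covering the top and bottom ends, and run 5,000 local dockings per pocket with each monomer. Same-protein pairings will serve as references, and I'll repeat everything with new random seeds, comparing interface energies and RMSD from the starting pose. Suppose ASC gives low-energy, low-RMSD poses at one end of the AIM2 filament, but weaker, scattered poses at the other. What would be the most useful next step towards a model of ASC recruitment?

That pattern would suggest that ASC joins preferentially at one end of AIM2, which is physically reasonable because a polar filament presents different surfaces at its two ends.

I would consider whether the weak end simply suffers from poor sampling or an awkward starting pose. Sampling failure would have to persist through 5,000 local dockings, several pockets and new seeds, which is unlikely if your same-protein references converge there. Those references do benefit from backbones already fitted to their neighbours, so I would put more weight on the contrast between ends than on absolute scores. Trimming to three subunits could also expose surfaces normally buried, but low-RMSD poses should not be using them, and superposition onto the full filament will confirm that.

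Your most useful next step is to split the favoured and disfavoured poses into their type I, II and III interfaces and compare per-residue energies with the same-protein references. That identifies which contacts create the preference. Use them to build an AIM2 filament extended by a turn or two of ASC, checking that ASC can continue its own helix. Then test mutations predicted to impair ASC nucleation while preserving AIM2 assembly, with opposite-face mutations as controls. Until then, treat recruitment from one end as a working model, since docking energies do not measure assembly rates.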